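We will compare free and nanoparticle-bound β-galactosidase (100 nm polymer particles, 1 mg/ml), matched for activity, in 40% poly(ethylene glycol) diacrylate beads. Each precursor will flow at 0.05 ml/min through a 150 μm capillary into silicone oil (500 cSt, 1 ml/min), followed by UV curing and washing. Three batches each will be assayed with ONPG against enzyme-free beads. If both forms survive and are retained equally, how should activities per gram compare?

If I imagine getting a misleading difference despite clean blanks, I first suspect delivery. Activity is matched in the precursor, but particles could settle in the syringe or lodge in the capillary, and enzyme-free beads would never reveal it. However, a 100 nm polymer particle settles at very roughly a micrometre per hour in this mixture, and the bore is 1,500 times its diameter. Concentrated PEG can promote clumping, but substantial losses would need aggregates many micrometres across. With a dilute suspension and a run delivering a millilitre in 20 minutes, I think that is unlikely if it starts well dispersed. Comparing early and late beads would reveal it.

Next I wonder whether the particles change the beads themselves, since size and crosslinking affect how quickly ONPG gets in. At 1 mg/ml they occupy only about 0.1% of the volume, too little to alter viscosity or displace much gel. Droplet size should be set mainly by the same capillary, oil and flow rates, and scattering across such small droplets should barely affect curing. Any diffusion penalty should therefore be shared, while any effect of attachment on the enzyme's rate is largely absorbed by matching activities.

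With equal survival and retention, I expect about the same activity per gram from both kinds of bead, provided they are drained and weighed alike. Both may fall below the rate in solution, but the nanoparticles should give no inherent advantage or penalty.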